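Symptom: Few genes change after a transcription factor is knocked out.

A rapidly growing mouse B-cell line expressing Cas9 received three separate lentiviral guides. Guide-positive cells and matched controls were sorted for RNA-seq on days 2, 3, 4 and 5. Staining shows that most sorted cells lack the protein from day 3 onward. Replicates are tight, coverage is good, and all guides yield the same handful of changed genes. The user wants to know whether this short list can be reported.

Diagnosis: A short list is suspect when a dividing pool was sampled only after a week or more. By then an early response may have faded, possibly because cells with working protein have overtaken the knockouts or because the knockouts have compensated. Reports of this are mixed, so check each case against its own harvest dates and protein measurements.

Here RNA was collected daily from day 2 to day 5, which covers the period when such a response would be expected. Most cells lacked the protein in three of those harvests, so a strong effect would not have been diluted out of sight. Late sampling cannot explain the result.

Action: Proceed with the standard differential expression analysis, comparing each harvest with its own controls and retaining the genes supported across guides. Report that losing the factor changes few genes in this line under these conditions. State the collection days and the proportion of protein-negative cells, and note that the affected genes may include indirect targets. There is no need to repeat the experiment earlier.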